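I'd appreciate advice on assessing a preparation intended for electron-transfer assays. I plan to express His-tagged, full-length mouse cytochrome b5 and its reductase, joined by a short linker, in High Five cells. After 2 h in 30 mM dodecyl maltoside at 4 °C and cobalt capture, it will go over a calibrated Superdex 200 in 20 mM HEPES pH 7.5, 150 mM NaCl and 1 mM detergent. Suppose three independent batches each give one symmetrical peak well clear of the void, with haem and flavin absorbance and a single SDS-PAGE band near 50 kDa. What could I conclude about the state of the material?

The band fits an intact fusion, since cytochrome b5 contributes roughly 15 kDa and the reductase roughly 34 kDa. Your running buffer also holds dodecyl maltoside at about six times its critical micelle concentration, so the membrane anchors should stay covered.

One consideration is that the linker would make the partners elute together even if they had no affinity for each other. That would matter if you were claiming a stable natural complex, which would require cleaving the linker and rerunning the column. It doesn't undermine the quality of a preparation designed as a fusion.

Bound detergent also adds to the apparent size, plausibly by roughly 50–80 kDa. Elution well above 50 kDa would therefore be expected, and the calibration alone cannot distinguish a monomer from a small oligomer. It would not disguise gross aggregation, though.

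You could conclude that you reproducibly obtain an intact, detergent-soluble fusion that is homogeneous by size, shows no appreciable aggregation and carries both haem and flavin. The bound cofactors suggest that both domains can fold, although full occupancy needs quantifying. That is suitable material to take into your assays, starting with NADH-dependent haem reduction, seen as the Soret band shifting from about 413 to 423 nm.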